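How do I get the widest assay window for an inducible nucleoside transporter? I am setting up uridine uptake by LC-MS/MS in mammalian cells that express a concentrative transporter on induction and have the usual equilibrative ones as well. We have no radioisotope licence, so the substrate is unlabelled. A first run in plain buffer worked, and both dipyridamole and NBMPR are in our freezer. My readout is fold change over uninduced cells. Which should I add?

Try 50 nM NBMPR first. Dipyridamole looks more attractive because it blocks ENT2 as well as ENT1, and it may well give you the tallest peaks and the largest absolute difference. However, fold change depends just as much on the denominator, and dipyridamole can push uridine in uninduced cells up about fourfold while only doubling it in induced cells. NBMPR generally leaves that baseline low, and plain buffer is nearly as good.

The suspected reason, which remains untested, is that the cells' own uridine can no longer leave. A radioactivity counter would miss that pool, but a mass spectrometer includes it.

Since this is known from just one cell system, put plain buffer, 50 nM NBMPR and 5 µM dipyridamole side by side. Each needs induced cells, uninduced cells and its own no-substrate blanks. Normalise to protein and pick the largest induced/uninduced quotient. Use the blanks to spot retained uridine, but do not subtract them, as that makes the quotient erratic.

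The answer belongs to that substrate only. With gemcitabine, dipyridamole may come out on top.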